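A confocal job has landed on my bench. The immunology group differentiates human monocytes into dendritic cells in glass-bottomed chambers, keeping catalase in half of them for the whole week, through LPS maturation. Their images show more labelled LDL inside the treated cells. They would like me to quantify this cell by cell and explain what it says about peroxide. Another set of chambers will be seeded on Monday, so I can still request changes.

I cannot label these cells oxidant-poor. Days of external scavenging can increase the internal signal, perhaps because production rises. Evidence is sparse, so I will check each chamber's medium with Amplex UltraRed and peroxidase, and image CellROX at fixed settings. I will subtract each arm's unstained background from its median intensity and divide treated by untreated within donors.

Above all, I need both arms with and without the antioxidant MitoQ, titrated from 20 nM for dimmer, healthy cells. If it undoes the LDL gain, excess oxidants are implicated. If it mimics or enlarges that gain, I will favour depletion.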